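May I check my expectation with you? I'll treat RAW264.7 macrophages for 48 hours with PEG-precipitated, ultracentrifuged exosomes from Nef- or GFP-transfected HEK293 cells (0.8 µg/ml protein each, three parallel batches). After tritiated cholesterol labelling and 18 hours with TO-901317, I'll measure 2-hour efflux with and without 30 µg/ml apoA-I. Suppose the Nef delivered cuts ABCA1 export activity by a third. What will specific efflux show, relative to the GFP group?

Specific efflux is the percentage of label released with apoA-I minus the percentage released without it. If that gave a misleading answer despite normal-looking controls, the likeliest hidden step would be exosome preparation. Vesicle lipids, residual PEG or transfection material could alter ABCA1 independently of Nef, shifting the GFP baseline.

Both preparations, however, share the producer cells, transfection, isolation and protein dose, so common effects should largely cancel in the ratio. To erase the reduction, a difference between preparations would have to raise efflux by 50% in the Nef group alone. That is unlikely at only 0.8 µg/ml protein, across three parallel batches and with ABCA1 strongly induced by TO-901317. An untreated group would reveal a shared carrier effect, but the comparison does not depend on it.

The readout could also conceal the change if acceptor or label became limiting. However, 30 µg/ml apoA-I is near saturation, and two hours normally releases only a small fraction of the label. Efflux should therefore remain roughly proportional to ABCA1 activity.

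Specific efflux in the Nef group should be about two-thirds of the GFP value, a reduction of roughly 33%. For example, 6% with GFP would become about 4% with Nef, while efflux without apoA-I should change little.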